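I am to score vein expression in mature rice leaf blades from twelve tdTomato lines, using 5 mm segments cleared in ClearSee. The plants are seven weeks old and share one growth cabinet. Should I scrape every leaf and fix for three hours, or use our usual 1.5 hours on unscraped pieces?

A long chemical treatment before scoring makes me pause, since it can remove whatever is insufficiently anchored. Warm enzymatic detachment of macrophages, for instance, dims a surface marker, probably by cutting it. Such loss needs a component that is still vulnerable when treatment begins. In rice, briefly fixed mClover3 fades on clearing, possibly because too little fixative gets in, and positive cells go uncounted. That protein needs scraping and three hours.

Mine is tdTomato, however, for which 1.5 hours is sufficient in this very tissue. I will take the usual route: 4% formaldehyde with 0.1% Silwet L-77 for 1.5 hours, cycling the vacuum five times initially and then every 15 minutes, followed by two PBS washes and ClearSee.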